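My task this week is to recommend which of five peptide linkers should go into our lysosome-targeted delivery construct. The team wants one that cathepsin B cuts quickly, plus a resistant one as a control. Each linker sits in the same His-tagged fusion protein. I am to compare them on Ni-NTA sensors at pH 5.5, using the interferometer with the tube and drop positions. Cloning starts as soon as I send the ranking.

My recommendation depends on whether falling signal really means cutting. At this acidity, a tube lets tagged protein leach by a few percent per minute, so a resistant linker would look cleavable and the differences between linkers would look proportionally smaller. A 4 µL drop essentially stops that net loss while letting untagged fragments leave.

I will load all five fusions to matching levels and wash each for 60 seconds in a 250 µL tube, ignoring the decline there. Next comes 30 seconds in a fresh buffer drop, which should settle to a level line. Then I will swap in 4 µL of cathepsin B in the same chelator-free buffer, at one concentration within the proportional range.

I will rank by −Δsignal/Δtime over roughly seconds 2 to 10, less each construct's own drop blank. Subtracting tube drift would overcorrect. Since drop stability is established for few substrates, I need nearly flat traces with inhibited enzyme for all five. If those still fall, I will change the capture chemistry before recommending anything.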